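How broken can something be and still pass its test? Take a bacterial sensor kinase with a mutation that severely slows its self-phosphorylation. In cells, the reporter it controls can behave perfectly, because a trickle of activity drives the whole response.

Or take dendritic cells given chloroquine. They can lose some of their antigen-displaying molecules and still excite T cells normally when loaded with ready-made peptide, probably because the peptide is so plentiful. Each response seems to top out early. Now make a prediction.

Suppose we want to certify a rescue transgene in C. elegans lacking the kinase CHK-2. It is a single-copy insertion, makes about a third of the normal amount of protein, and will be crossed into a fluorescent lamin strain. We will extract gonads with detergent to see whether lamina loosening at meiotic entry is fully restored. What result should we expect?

We are judging completeness by an outcome that may need only a little activity, and such outcomes flatter partial repairs. Our transgene is the weakened kinase, and extraction is the easily satisfied reporter. So it may well look normal, even if rescue is incomplete.

We can't be certain for this transgene, but extraction does overlook a two-site lamin mutant whose rim-to-interior ratio barely falls at meiotic entry. Measure that ratio in unextracted gonads too, using equatorial confocal planes and subtracting background. Divide transition-zone by mitotic values, gonad by gonad. Wild type should come out below 1. If the rescued strain sits reliably nearer 1, call the rescue partial.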